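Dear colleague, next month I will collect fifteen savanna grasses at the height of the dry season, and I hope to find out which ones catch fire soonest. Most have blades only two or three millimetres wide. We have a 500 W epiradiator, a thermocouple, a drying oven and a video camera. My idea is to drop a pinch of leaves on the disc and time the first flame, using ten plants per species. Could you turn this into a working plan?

Make one change before you collect: support the leaves on 2-mm wire mesh about 1 cm above the disc. Blades that fine may light instantly on contact, leaving you with fifteen species tied at zero however many plants you test. Gentler heating should stretch the delays to around one to four seconds.

Start with 370–400 °C at the bare mesh and a steady upward airflow of 0.1 m/s. Replace the pinch with 0.2 g cut to 2-cm lengths.

These values have not been widely verified, so rehearse with your finest dry leaves and coarsest moist ones. The former must take clearly longer to light than to place, and the latter must still flame. Widen the gap for instant ignition, narrow it for smouldering, and then leave it alone. Let the rehearsal variance set your plant numbers.

Film at 25 frames per second, timing from placement to first flame. Test each plant both fresh, sealed for no more than 48 hours, and after at least 48 hours at 70 °C, because moisture may drive much of the ranking.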